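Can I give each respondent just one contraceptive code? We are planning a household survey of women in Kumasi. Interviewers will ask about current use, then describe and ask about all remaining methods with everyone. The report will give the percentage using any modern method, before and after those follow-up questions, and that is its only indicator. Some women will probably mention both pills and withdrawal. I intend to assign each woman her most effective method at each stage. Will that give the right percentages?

A contraceptive prevalence figure depends on both how women are asked and how their answers are counted. At selected African sites, asking about each method after an open question can raise reported modern and traditional use. Results differ between labs, so check the size of any gain in Kumasi using your own before and after figures.

Counting becomes a problem when you want traditional prevalence, concurrent use, or a comparison of which type gains more. Keeping only the most effective method hides the withdrawal reported by a pill user, which favors modern methods in that comparison.

Your only indicator, however, is any modern use. A woman reporting pills and withdrawal counts once as a modern user under either rule. That holds whether her follow-up answers reflect missed use or overreporting, so a second coding scheme would return the same percentages.

Rank the modern methods above withdrawal and periodic abstinence, including lactational amenorrhea and standard days among the modern ones. Assign one code per woman at each stage, divide modern users by all eligible respondents, and report the two percentages as planned.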